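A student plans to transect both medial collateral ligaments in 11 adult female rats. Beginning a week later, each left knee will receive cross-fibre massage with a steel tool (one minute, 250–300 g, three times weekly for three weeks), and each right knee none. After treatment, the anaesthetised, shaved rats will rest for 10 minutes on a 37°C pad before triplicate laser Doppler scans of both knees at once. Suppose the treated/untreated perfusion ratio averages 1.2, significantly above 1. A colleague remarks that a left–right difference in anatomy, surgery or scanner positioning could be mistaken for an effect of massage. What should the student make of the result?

Side and treatment coincide, so a consistent left–right bias would not cancel in the ratio. To explain the result, however, it would have to average 20% across 11 rats. Rat knees are essentially symmetrical. Surgical variation should mostly scatter in both directions, and a handedness effect of that size four weeks after the same complete transection is unlikely. Scanning both knees together after warming equalises anaesthetic depth, blood pressure and temperature, while modest differences in angle or distance should contribute only a few per cent, as a rough estimate.

The other question is what the signal represents. Laser Doppler through intact skin samples mainly superficial tissue, and recently rubbed skin can remain flushed beyond ten minutes. That could contribute substantially if scanning directly follows a session, but it would still be an effect of massage.

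The student should therefore read the result as a probable massage-induced increase of about 20% in perfusion over the knee, noting the fixed side as a minor limitation. Randomising sides would remove that doubt cheaply. The result does not by itself show a lasting change or greater flow within the ligament, which would need later scans and a ligament-specific measurement.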